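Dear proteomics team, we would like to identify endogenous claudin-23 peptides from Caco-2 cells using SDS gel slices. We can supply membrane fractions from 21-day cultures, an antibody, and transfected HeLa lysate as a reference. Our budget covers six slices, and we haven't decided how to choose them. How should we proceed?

Choosing slices means rejecting most of the lane untested. If the choice rests on how a typical positive looks, unusual positives are lost, much as purity ratios condemn root DNA extracts that would amplify perfectly well.

Cutting level with your reference could give a false negative. Claudin-23 runs near 32 kDa in transfected HeLa cells but near 130 kDa in T84 cells, probably as an SDS-stable oligomer. Caco-2 may or may not do likewise.

Since a transfected control cannot place the native protein, please first blot whole lanes spanning 15–250 kDa. Include a non-silencing control and two independent knockdowns, all at 21 days. Then run an identically prepared gel and send us slices from wherever the signal falls with both knockdowns, however high that is.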